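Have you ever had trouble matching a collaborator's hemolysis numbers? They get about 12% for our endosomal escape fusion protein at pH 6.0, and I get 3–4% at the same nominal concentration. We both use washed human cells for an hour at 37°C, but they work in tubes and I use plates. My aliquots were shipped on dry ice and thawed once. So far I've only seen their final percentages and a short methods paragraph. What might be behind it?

My best bet is a difference in actual pH or cell concentration, both easily hidden in a short methods paragraph. In order, I'd check these:

- The final pH may differ. Escape proteins can respond steeply to 0.2 units, and residual PBS or protein stock can raise it. Measure a complete mixture at 37°C and match buffer recipes.
- More cells means less protein per cell and usually lower percent lysis. Match final cell counts and blood age.
- The calculations may differ. Ask for raw absorbances, whether they subtract a pH 6.0 blank and what it contains, and whether their full-lysis control is in the linear range.
- Your zero may be too high. Washed cells can lyse in protein-free wells while added protein can protect them, so subtracting buffer alone may understate activity. Try bovine serum albumin (BSA) at matching molarity in the same pH 6.0 buffer, and use that as zero if it reads lower.
- Plates may lose protein to adsorption or let cells settle. Try low-binding polypropylene and match their mixing.
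- Your aliquot may have lost activity, since carbon dioxide from dry ice can acidify poorly sealed samples. Spin it and measure the soluble protein.

The quickest test is a short dose series in tubes and plates side by side, using one cell suspension and their exact buffer, with buffer-only, BSA and Triton controls for each. If the gap closes with BSA as zero, it was the baseline. If tubes give about 12% and plates still don't, it's the format. If both rise, it was the buffer. If both stay low, swap aliquots, shipped in sealed barrier bags, to separate the protein from donor and handling differences.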